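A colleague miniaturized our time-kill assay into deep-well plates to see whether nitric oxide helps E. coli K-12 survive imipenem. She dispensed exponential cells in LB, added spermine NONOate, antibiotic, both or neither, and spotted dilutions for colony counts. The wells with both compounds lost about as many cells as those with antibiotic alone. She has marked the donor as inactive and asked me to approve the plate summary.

Rerun the plate at the same doses, with half the wells holding cells grown and treated in minimal salts plus 0.4% glucose. Match density and aeration. Imipenem killing appears to need proton motive force, which E. coli in LB seems to retain when NO blocks its oxidases. A dose that looks inactive there can save most cells in minimal medium.

For each half, calculate survival as final CFU / initial CFU and protection as log10(survival with both / survival with imipenem alone). Check that imipenem kills well in both.

Add wells with about 50 µM CCCP, with and without antibiotic, to show that the plate can detect protection. Neither this uncoupler nor the donor should kill alone.

After 15 minutes of NO, read 1 µM DiSC3(5) in buffer with amino acids or glucose, matching each medium, against untreated and depolarized references. Brighter means more depolarized. A larger shift and better survival in glucose indicate medium-dependent tolerance.

The mechanism is tentative, so log growth too. For now, the summary should read "no protection detected in LB."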